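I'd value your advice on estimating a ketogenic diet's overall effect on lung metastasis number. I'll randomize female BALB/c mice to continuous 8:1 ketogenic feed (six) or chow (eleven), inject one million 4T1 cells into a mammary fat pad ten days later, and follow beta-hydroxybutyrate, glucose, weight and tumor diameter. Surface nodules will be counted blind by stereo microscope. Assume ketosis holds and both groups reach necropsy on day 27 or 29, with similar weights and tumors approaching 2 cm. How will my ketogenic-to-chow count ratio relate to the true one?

My first thought is that your ratio should be a fair estimate of the true one. The mice are randomized, ketosis holds, both groups reach the same necropsy days, and counting is blind. Surface counts miss deep nodules, but missing a similar fraction in each group leaves the ratio intact.

I do wonder about the primary tumors, since larger ones generally seed more metastases. If the diet slowed their growth, fewer nodules might reflect less seeding with no change in lung colonization. But you are asking for the diet's overall effect, and anything acting through the primary tumor belongs in that effect. It would need separating only for a claim specifically about colonization. Besides, both groups finish with tumors approaching 2 cm and similar body weights, and neither is being removed early, so they have comparable time to develop metastases. I would not adjust the counts for tumor size.

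Having six mice against eleven affects precision without pushing the ratio appreciably either way. If counts vary between mice by roughly half their mean, the 95% interval would extend about 1.7-fold in each direction. A negative binomial model, including necropsy day, will give you the ratio and its actual interval.

So the straightforward reading holds. Your ketogenic-to-chow ratio should fall around the true overall ratio, differing from it by ordinary sampling error.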